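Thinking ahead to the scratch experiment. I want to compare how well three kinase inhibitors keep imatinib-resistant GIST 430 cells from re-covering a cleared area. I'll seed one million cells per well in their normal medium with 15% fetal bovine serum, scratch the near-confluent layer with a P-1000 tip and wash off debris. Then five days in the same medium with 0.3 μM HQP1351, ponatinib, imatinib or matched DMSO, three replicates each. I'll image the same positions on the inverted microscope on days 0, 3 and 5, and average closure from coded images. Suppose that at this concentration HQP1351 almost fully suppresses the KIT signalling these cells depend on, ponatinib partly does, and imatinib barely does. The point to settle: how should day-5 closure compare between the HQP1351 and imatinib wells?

Let's start with what fills the gap. Over five days in 15% serum, cells will both crawl and divide, and suppressing KIT can reduce movement, division and survival. Division could account for much of the difference between wells, which would matter if we were claiming a specific effect on migration. But we are asking how well each drug prevents re-covering, so growth inhibition is part of the effect we want to measure.

Next we can ask what else the serum does. It binds drug and supplies other growth factors, either of which might weaken the contrast. However, we are supposing that HQP1351 almost fully suppresses KIT under these conditions and that the cells depend on that signal. Serum would have to replace most of KIT's contribution to erase the difference, which is unlikely in a line that remains KIT-dependent in this same medium. Some residual crawling is more plausible.

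Then we have the tip and the wash. A P-1000 tip leaves a wide gap and scrapes away some deposited matrix, which may slow these fairly slow-growing cells. That would hide the drug effect only if the controls barely moved, and five days with serum should allow measurable ingrowth. The same handling and DMSO apply to all wells, and imaging the same positions lets us account for starting width.

So we should expect clearly less day-5 closure with HQP1351 than with imatinib. The imatinib wells should look close to DMSO, though they need not close completely, and ponatinib should fall in between. The HQP1351 gap should remain largely open, and could even widen if cells at its edge die and detach. We can report that as stronger inhibition of re-covering, reflecting the combined effects on migration, proliferation and survival.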